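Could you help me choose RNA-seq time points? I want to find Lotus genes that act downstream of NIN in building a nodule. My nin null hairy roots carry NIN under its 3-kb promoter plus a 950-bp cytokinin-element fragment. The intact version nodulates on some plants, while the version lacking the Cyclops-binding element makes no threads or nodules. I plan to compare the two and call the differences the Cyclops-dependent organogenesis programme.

That gene list would wrongly tie organogenesis to the Cyclops site. With a closely trimmed enhancer, losing this site stops nodulation, whereas a longer enhancer supports nodules without it. Before sequencing, rebuild both constructs with about 5 kb: the 472-bp core, roughly 2.4 kb upstream and 2.2 kb downstream. Confirm that the intact version approaches wild type for threads and nodules separately, then look for uninfected nodules with the mutant version. Choose time points from those roots, treating the comparison as mainly one of infection, since both should now build nodules.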